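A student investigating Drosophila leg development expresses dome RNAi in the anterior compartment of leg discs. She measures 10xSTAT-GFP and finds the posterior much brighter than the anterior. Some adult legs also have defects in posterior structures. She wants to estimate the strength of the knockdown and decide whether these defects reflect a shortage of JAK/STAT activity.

1. Why might the contrast between compartments mislead her?

It could reflect a posterior gain as well as an anterior loss. In the wing disc, JAK/STAT curbs expression of its ligand, Unpaired. Anterior depletion of Dome or Stat92E therefore supplies extra ligand to posterior cells, raising their signalling enough to alter fate. If legs behave similarly, her posterior defects could come from too much activity.

2. How can she tell whether this happens in legs?

The wing result does not settle it, so she should first compare upd expression in knockdown and driver-only leg discs by in situ hybridization. She should then divide each compartment's GFP by the corresponding control value. The anterior quotient estimates the remaining activity. More anterior upd, together with a posterior quotient above one, would support ligand spillover.

3. Which inhibitor would help separate the explanations?

She should try Dome lacking its intracellular domain, which both blocks signalling and retains Unpaired. Defects caused by spillover should disappear. Since this construct may inhibit more weakly, she must also confirm that anterior GFP falls.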